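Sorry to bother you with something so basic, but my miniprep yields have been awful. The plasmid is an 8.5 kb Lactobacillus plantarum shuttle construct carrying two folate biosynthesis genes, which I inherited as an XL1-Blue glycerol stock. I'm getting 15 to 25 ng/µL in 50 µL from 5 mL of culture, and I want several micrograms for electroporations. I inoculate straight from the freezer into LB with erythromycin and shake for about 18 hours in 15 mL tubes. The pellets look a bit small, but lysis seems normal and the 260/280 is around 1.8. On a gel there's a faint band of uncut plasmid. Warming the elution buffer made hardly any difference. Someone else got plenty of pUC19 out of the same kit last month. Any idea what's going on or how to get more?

My best bet is a low-copy plasmid combined with a thin culture. About 1 µg from 5 mL is normal for many Lactobacillus shuttle replicons, so pUC19 isn't a fair comparison.

- Check the map for the E. coli origin. With pSH71, pWV01 or p15A, you mainly need more cells.
- Poor aeration probably explains the small pellets. Use a flask filled to no more than a fifth, at 220 to 250 rpm.
- Erythromycin selects poorly in E. coli, so plasmid-free cells can accumulate. Streak the stock and start from fresh colonies, using 200 to 300 µg/mL in LB or about 150 µg/mL in BHI, which often selects more cleanly.

Next time, grow two colonies as daytime starters, then dilute each into 50 mL of selective BHI overnight. Use a midiprep, or process 10 mL per miniprep column with doubled resuspension, lysis and neutralisation volumes. Even at your present yield, that should give around 10 µg per culture. Elute in water for electroporation, and ethanol precipitate if it's too dilute.

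Digest or sequence the prep, since it's inherited. If the origin is pUC and yields stay low, compare with the empty vector, if available. A much better yield there suggests the folate genes are a burden, and I'd grow at 30 °C.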